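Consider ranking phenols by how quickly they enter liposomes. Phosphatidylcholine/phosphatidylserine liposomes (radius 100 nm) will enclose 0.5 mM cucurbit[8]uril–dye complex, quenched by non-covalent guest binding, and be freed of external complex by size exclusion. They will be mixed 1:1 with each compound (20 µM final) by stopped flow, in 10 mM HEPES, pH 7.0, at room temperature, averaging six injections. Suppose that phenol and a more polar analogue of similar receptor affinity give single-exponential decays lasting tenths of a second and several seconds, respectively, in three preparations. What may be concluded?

Phenol enters these liposomes faster than its more polar analogue, by roughly an order of magnitude, and can be ranked as the more permeant compound at pH 7.0.

The receptor is confined to the interior, so a compound must cross the bilayer before it can quench. The decay could in principle be timing the binding step instead, but small aromatic guests generally bind cucurbit[8]uril complexes very quickly. With a rough association rate constant of 10⁷ M⁻¹ s⁻¹ and 20 µM guest, binding would take a few milliseconds. Stopped-flow mixing takes a similar time. Both are much shorter than even the phenol decay, leaving membrane passage as the slow step.

The enclosed receptor also acts as a sink, since at 0.5 mM it must take up considerably more guest than would be needed to bring an empty liposome to 20 µM. This affects the observed rate, so converting that rate into an absolute permeability coefficient requires a model that includes binding. Here, however, the compounds have similar affinities and are tested at the same concentration, with the same receptor loading and vesicle size. The effect is therefore shared and cannot account for so large a gap.

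The order makes chemical sense, because a more polar molecule pays a greater penalty for leaving water and entering the hydrocarbon core. Report the fitted rate constants and their ratio, with the variation across the three preparations.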